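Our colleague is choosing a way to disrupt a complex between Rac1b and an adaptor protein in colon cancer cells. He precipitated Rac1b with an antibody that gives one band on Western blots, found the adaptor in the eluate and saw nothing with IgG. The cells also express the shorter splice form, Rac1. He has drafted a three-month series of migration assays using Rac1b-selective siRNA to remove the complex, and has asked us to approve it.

The plan depends on the adaptor belonging to Rac1b, which this pulldown has not established. An antibody that is selective on denatured protein may still capture the other splice form in native lysate, and IgG would not reveal it. If Rac1 carries the adaptor, the siRNA could leave the complex intact. We do not know that this antibody cross-reacts, but he can check.

He should run identical pulldowns from parental cells and cells lacking the Rac1b-specific exon. His siRNA is less decisive here because residual bait can still be precipitated. Input, IgG and IP lanes should be probed for the adaptor and both splice forms, with detection that distinguishes them. He should also compare Rac1 between inputs, since an increase could exaggerate cross-capture.

If Rac1 and the adaptor remain in the knockout input but are absent from its IP, recovery depends on Rac1b and the assays have a reasonable basis. If both persist above IgG, Rac1b is not excluded, but the isoform is unresolved. He should then compare separately tagged forms at similar expression before choosing his target.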